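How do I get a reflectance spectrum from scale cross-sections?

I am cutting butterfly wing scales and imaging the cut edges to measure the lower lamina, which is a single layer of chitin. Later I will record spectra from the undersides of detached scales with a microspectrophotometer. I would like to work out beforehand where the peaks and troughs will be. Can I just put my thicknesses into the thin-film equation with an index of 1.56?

That gives the right spectral shape, but expect the measured peaks and troughs to fall about 40–80 nm to the red of the calculated ones, as though the lamina were 20–25 nm thicker. Your prediction needs an empirical correction.

1. Measure edge-on. Tilt the stage until the visible face of the lamina switches from upper to lower at your measurement site, which limits tilt to about 5°. Take at least twelve readings across three scales, keeping cover and ground scales separate.
2. Calculate the ideal spectrum. Maxima lie at λ = 2nd·cosθ/(m + ½), where n is 1.56, d is thickness, θ is the internal angle and m is an integer. Average over your thicknesses and the illumination cone. A numerical aperture of 0.5 shortens wavelengths by about 2.5%.
3. Add 40–80 nm to every peak and trough, and report those positions. This step matters most. A 200 nm lamina has an ideal peak at 416 nm, or about 405 nm through that objective, so predict 445–485 nm.
4. If you later fit thickness from spectra, subtract 20–25 nm to estimate what a section would show.
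5. Calibrate with paired sections and spectra spanning several thicknesses. Fit either a wavelength offset or a thickness offset, and test it on specimens left out of the fit.

More careful imaging will not close the gap. A 5° tilt hides only about 1 nm, and subtracting the metal coating makes the disagreement worse. The cause is unknown. A steady red shift does not itself mean bad sections, but erratic offsets or a mismatched shape need investigating. Index-matched oil removes structural color and will reveal any pigment.

Do run step 5, because other labs' results are mixed. The correction rests mainly on nymphalids and one setup, for thicknesses of 90–260 nm and wavelengths of 400–700 nm. It is untested for multilayer or ridge reflectors and does not predict intact wing color.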